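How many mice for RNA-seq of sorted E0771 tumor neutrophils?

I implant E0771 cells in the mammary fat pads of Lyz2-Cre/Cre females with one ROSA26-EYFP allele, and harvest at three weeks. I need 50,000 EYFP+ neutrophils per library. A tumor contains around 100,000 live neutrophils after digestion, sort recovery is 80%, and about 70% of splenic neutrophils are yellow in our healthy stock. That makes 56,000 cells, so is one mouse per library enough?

Lyz2-Cre labeling depends on where a cell is, as well as what it is. In a mammary tumor, plan for roughly 20% of neutrophils and half of monocytes, macrophages and CD11b+ dendritic cells, even in Cre/Cre animals.

Your yield is live cells × labeled fraction × recovery, so 100,000 × 0.2 × 0.8 = 16,000. Dividing 50,000 by 16,000 and rounding up gives four mice per library.

Treat that as provisional, because the 20% has a narrow basis and results elsewhere are inconsistent. Run a three-week pilot, gate neutrophils on CD11b and Ly6G, and only then look at EYFP, with a Cre-negative tumor-bearing littermate setting the cutoff. Substitute that fraction in the formula.

Take blood and lungs from those mice as well. You should see better labeling in lung neutrophils, and if nearly every alveolar macrophage is positive, your strain is working.

Also, your libraries will describe only the labeled subset. For a transcriptome of all tumor neutrophils, sort on the antibodies alone, which also takes fewer mice.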